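This entry covers choosing a strong binary-system activator for broad, sustained expression in zebrafish. With the ubiquitin B promoter and 25 pg of Tol2 transposase mRNA, as little as 15 pg of Gal4-VPR plasmid kills essentially all embryos by day five. That is below a routine transgenesis dose of 25 pg. Most embryos tolerate QF-VPR, which gives similar early reporter activation. Ubiquitous QF-VPR yields founders with difficulty, whereas Gal4-VPR fails to yield them despite repeated injections.

The deaths come from expressed Gal4-VPR protein, and the survival gap depends on which DNA-binding domain is fused to the VPR activation domain. Why the Gal4 fusion is more harmful is unknown. Its plasmid causes no visible toxicity without transposase, so a plasmid-only test misses the problem.

Use QF-VPR for this work instead of injecting more embryos with Gal4-VPR. Avoid very high doses, at which QF-VPR also shows some toxicity.

A viable ubiquitous QF-VPR line can be too weak for a task such as CasRx knockdown. Selection for low copy number is one possible reason, but insertion site or promoter strength could also explain it. Check reporter brightness and the effect on your target in each recovered line. If they fall short, first try expressing QF-VPR from an inducible or tissue-specific promoter. Heat-shock and heart-specific lines both support knockdown. One heat-shock schedule for a day-four readout is two 1-hour shocks at 37°C on day two, then two 30-minute shocks at 38°C on day three, with 8 hours between each day's shocks.

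The toxicity ranking holds for VPR fusions driven by the ubiquitin promoter and delivered by Tol2 in zebrafish. With another broad promoter, choose QF-VPR as a cheap precaution if you are building from scratch. Keep established Gal4 lines that are healthy and active, and check before a costly switch involving restricted expression, a milder activation domain or another species.

To check in zebrafish, inject matched Gal4 and QF drivers under your promoter at 15 pg and at your working dose, with transposase and a reporter. Include a frameshifted driver to separate protein toxicity from injection damage, and score health and signal through day five. If Gal4 harms embryos but is required, first try a much lower dose, a restricted promoter or mRNA for early readouts, confirming both survival and activity.

By default, build new drivers for broad, sustained zebrafish expression with QF-VPR.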